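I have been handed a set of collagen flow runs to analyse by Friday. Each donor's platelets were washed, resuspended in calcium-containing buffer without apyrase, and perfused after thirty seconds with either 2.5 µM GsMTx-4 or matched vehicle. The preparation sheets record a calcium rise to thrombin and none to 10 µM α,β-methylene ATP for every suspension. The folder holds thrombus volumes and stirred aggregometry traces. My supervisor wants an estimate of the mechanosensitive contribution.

My first question is whether GsMTx-4 could be shrinking these thrombi through P2X1. At this concentration it removes around 40% of that receptor's calcium response. That matters when the receptor is working, as in whole blood, where ectonucleotidases protect it, or in washed platelets given apyrase. There I would need 1 µM NF449 with and without GsMTx-4 to avoid inflating the estimate.

These suspensions had no apyrase, though, so I would expect released ATP to have desensitised P2X1. The sheets confirm it. α,β-Methylene ATP did nothing despite external calcium, while thrombin shows that the cells and the recording worked. There is no P2X1 response left for the peptide to reduce. NF449 would add nothing, and the two existing arms will do.

Here is my plan.

1. I will pair the vehicle volume, C, with the GsMTx-4 volume, G, for each donor, checking that shear, perfusion time and platelet count match.

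2. I will calculate 100 × (1 − G/C) for each pair. Where several fields were imaged, I will average them first so that each donor counts once.

3. I will plot the individual percentages and give their mean with a confidence interval, stating that vehicle volume is the denominator.

4. I will look through the aggregometry for collagen responses with and without GsMTx-4. They should be preserved if the effect depends on shear. If they are reduced, I will need to qualify that interpretation.

5. I will mention the buffer and the absent α,β-methylene ATP response in the methods, so readers can see why the comparison holds.

On Friday I will present the number as the GsMTx-4-sensitive component in washed platelets, independent of P2X1 under these conditions. If my supervisor asks about Piezo1, I will say that it is the likeliest channel, but that we would need genetic work to claim it.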